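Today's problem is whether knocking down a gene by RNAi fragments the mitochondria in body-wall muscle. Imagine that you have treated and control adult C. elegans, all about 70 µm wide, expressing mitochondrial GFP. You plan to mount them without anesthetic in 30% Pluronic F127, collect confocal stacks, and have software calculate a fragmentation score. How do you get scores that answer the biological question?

Start at the slide, because your software assumes that neighboring slices line up. If the worm moves, a continuous tubule can appear as separate pieces. And however solid the gel looks, adults crawl in it, roughly a hundred microns in five seconds. You might try sparing them with a mild squeeze, using 40 µm spacers, but you would still have about twenty-five microns.

The big gain comes at 30 µm. Flattened that far in gel, the mid-body and tail move just one or two microns per five seconds. Friction with the glass is the likely explanation.

So put 30 µm polystyrene beads into 30% w/v F127, and hold the mixture at 4°C, where it is liquid. Set your worms on a slide in 10 µL of buffer. Spread the mixture around that drop and on a coverslip. Now, within two minutes, press the coverslip down evenly until it sits on a single layer of beads. Beads floating in a thick layer flatten nothing. Then let it gel at room temperature.

Could you skip the gel? In buffer, that gap leaves about ten microns of mid-body motion and over a hundred at the head and tail. Could you go much tighter? With 15 µm beads, adults burst.

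Choose mid-body muscles, since the nose still swings, and allow for internal shifts of a few microns. Different labs also get different results with these mounts, so make short movies with and without compression. Compare how far the mitochondria move during one acquisition with the smallest break you must detect. Timing worms through a layer of gel won't do, because it can underestimate crawling speed about tenfold.

Work quickly. Adults handle ten minutes well, while an hour costs about a fifth of their later thrashing rate. Afterward, raise the coverslip and dissolve the gel in buffer. Mount both RNAi and control animals this way, and calculate your scores from those stacks.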